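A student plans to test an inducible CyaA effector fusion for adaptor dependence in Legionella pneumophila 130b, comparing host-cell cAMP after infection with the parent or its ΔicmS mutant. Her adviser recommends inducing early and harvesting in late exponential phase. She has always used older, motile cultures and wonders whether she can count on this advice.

Does the earlier harvest work?

Yes, in Lp02. Late exponential ΔicmS cells export independent RalF normally and dependent SdeA very poorly.

Why use it in 130b?

Stationary Lp02 ΔicmS cells lose DotL while wild type does not, confounding phase-matched comparisons. That loss is unestablished in 130b, but avoiding it is cheap.

What should she do?

She should follow the advice for both strains, confirm equal fusion levels and include RalF. Reduced RalF export means checking DotL, viability and the strain. Normal RalF export means she can classify her effector.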